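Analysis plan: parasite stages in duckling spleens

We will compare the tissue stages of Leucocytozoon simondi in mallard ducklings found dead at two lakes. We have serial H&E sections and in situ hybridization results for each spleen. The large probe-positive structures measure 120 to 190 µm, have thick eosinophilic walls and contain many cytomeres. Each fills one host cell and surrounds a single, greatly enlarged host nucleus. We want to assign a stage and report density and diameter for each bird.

These structures will be scored as megalomeronts from the existing slides.

Staging needs more work when a large, walled structure shows no central body. Ordinary meronts packed inside a blood vessel can have the same size, wall and cytomeres as a megalomeront. In that situation, one tests the wall by staining for smooth muscle actin and looking for a cellular lining, luminal erythrocytes and vascular branches.

Here, every structure occupies one host cell, and the enlarged nucleus is its central body. That establishes the stage, so no actin staining is planned.

We will count megalomeronts on one preselected level per spleen, so that none is counted twice, and divide by the tissue area examined in square millimeters. We will follow each through the series and measure its diameter at the widest profile. Any small meronts will be tallied separately, and surrounding inflammation will be recorded. Density and median diameter will be summarized for each duckling, with the bird as the unit of comparison between lakes.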